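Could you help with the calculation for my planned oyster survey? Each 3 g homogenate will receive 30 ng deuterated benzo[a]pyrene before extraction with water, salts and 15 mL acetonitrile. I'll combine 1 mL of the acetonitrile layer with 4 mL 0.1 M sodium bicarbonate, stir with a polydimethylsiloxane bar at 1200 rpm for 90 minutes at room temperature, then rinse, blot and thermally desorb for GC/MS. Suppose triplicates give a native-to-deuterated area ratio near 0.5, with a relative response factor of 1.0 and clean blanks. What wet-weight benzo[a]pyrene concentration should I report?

The native amount equals the area ratio multiplied by the amount of internal standard and divided by the response factor, giving 0.5 × 30 ng ÷ 1.0 = 15 ng. Because the standard enters the whole homogenate before extraction, taking 1 mL of the acetonitrile layer and diluting it changes neither the ratio nor the calculation.

Ninety minutes may not bring the bar to equilibrium, and 20% acetonitrile lowers partitioning into the coating, although it also limits losses to glass. Native and deuterated benzo[a]pyrene diffuse and partition almost identically, so incomplete uptake reduces both signals together. It would matter only if the peaks approached the quantification limit. The aliquot holds roughly 1 ng of native compound, so even 20% uptake would supply about 200 pg, normally ample for selected-ion GC/MS.

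Native residue could also extract less readily than a fresh spike, but acetonitrile penetrates homogenised soft tissue well, making a substantial mismatch unlikely.

The concentration to report is 15 ng divided by 3 g, or about 5 ng/g wet weight (5 µg/kg), with no additional dilution or recovery correction.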